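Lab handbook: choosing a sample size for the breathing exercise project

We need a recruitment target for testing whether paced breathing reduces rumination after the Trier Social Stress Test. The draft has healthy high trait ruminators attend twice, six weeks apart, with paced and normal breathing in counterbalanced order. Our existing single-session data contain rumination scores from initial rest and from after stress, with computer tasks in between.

1. Budget for parallel groups with one exposure if possible. At a repeat visit, reliable increases over initial rest can drop from roughly four in ten to almost none, and counterbalancing cannot restore a missing response.

2. If keeping the crossover, simulate zero and negative second-visit mean changes. Merely shrinking the first response can overstate power.

3. Rate rumination after matched rests before and after stress, and also immediately before the stressor. About a third may finish the second visit reliably below initial rest, but their scores may have fallen beforehand.

4. Check both baselines at each visit before declaring failure or reversal. Calculate (post − pre) / (SD × √(2 × (1 − r))), using baseline standard deviation SD and reliability r, with one denominator across visits. Count values above 1.96, below −1.96 and between separately, since error alone puts about 2.5% in each tail.

5. Pilot both visits using rumination itself, because heart rate and distress can rise regardless. These expectations rest on limited evidence, mostly from healthy young women.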